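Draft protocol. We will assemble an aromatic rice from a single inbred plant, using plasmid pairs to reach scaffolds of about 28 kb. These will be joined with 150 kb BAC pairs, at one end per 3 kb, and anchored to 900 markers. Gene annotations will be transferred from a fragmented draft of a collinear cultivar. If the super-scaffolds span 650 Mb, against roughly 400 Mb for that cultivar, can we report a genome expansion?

Comments. Separately assembled haplotypes are the usual suspect in an oversized genome, but one inbred plant should carry too little heterozygosity for that.

My concern is the jump in scale between the pieces and their links. A link that reaches across several pieces says nothing about those in between. Adjacent pieces can therefore enter different chains running through the same region, and each chain reserves empty space for sequence held by the others.

Here, each BAC connects scaffolds about five apart, and dense ends cannot be trusted to sort out the intervening order. The summed span will err upward because regions are counted repeatedly. You could obtain 650 Mb with no expansion at all, so that result would not support the claim. Intermediate-range joins must precede the BACs, and your annotation source can provide them without new sequencing:

1. Align the plasmid-built scaffolds to the cultivar's draft, setting the identity cutoff from single-copy divergence, and chain good hits into unique anchors.
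2. Join scaffolds that fall consecutively on one draft scaffold, requiring two pieces of evidence per join.
3. Take order, orientation and approximate gap sizes from the draft, but no bases.
4. Add the BAC pairs, anchor to the markers and check collinearity.
5. Estimate genome size from the original scaffolds plus unassembled reads, and treat a much larger span as suspected interleaving.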